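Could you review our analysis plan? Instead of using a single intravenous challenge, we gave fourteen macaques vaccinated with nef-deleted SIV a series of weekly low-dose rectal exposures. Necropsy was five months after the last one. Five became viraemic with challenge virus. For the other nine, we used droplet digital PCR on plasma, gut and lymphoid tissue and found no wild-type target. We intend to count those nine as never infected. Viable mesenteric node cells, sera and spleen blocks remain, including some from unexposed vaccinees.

Digital PCR still counts only the nucleic acid present in the sample. Any of your exposures could have started an infection that was later eliminated or confined to tissue you did not sample. Look for evidence that the animals made wild-type Nef, which your vaccine cannot supply.

First, assemble results for both strains from serial plasma, tissue DNA and cell-associated RNA. Verify that the vaccine deletion is intact, since repair would defeat this approach. Compare anti-p27 titres before and after the exposures, remembering that contained infection may produce no rise.

Second, test node cells from every animal. Peptide choice matters most: include only Nef sequence that the vaccine cannot encode. Use 15-mers with an 11-residue overlap at 5 µg/ml, incubating for about 14 hours with costimulation and a secretion inhibitor. Measure CD3, CD4, CD8, IFN-γ, TNF-α and IL-2 by flow cytometry.

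Third, calculate each cytokine combination's net response as the percentage with peptide minus the percentage with medium. Set an initial threshold of 0.01%, and increase it if counts are sparse or negative controls cross it. Your unexposed vaccinees are the best controls, supported by any pre-exposure cells.

Fourth, stain spleen with an antibody that binds only wild-type Nef. Have a blinded reader compare uninfected, vaccine-only and challenge-only sections, watching for diffuse signal with occasional foci. A blank section does not cancel a T cell response, because memory may last longer than protein.

Finally, keep three outcomes apart. Confirmed challenge viraemia is overt superinfection. Reproducible Nef responses, staining or trace challenge nucleic acid without viraemia indicate probable controlled or cleared infection, especially when they agree. Uniformly valid negatives without an antibody rise mean no evidence of infection. Gaps or borderline readings make an otherwise negative animal indeterminate.

Little validation exists, so show your control data. These assays cannot identify the infecting exposure, demonstrate continuing replication or prove that an animal was never infected.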